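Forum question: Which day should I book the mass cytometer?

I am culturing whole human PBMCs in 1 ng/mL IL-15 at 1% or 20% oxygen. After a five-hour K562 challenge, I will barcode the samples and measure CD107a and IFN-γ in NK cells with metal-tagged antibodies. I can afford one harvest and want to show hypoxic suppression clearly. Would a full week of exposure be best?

Best answer: Your normoxic control changes during culture, whichever instrument reads it. Its NK cells divide and lose cytokine output, while hypoxic cells barely divide. That probably explains why IFN-γ is higher in hypoxia by day 7. CD107a also evens out by then, although killing stays impaired.

Harvest on day 3, when both markers should show suppression. Challenge each culture at its own oxygen level, subtract unstimulated percentages, and divide the hypoxic response by the normoxic one for each donor, reporting both. Evidence for this timing is limited, so check days 3 and 7 in a few donors by ordinary flow first.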